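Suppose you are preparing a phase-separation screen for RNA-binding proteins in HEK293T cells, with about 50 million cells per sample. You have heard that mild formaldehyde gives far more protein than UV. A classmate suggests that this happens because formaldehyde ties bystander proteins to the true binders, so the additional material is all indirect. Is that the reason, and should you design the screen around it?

**1. Is the classmate's explanation correct?**

Nobody has established the cause. Formaldehyde does recover much more protein on blots from these cells than 254 nm UV at 400 mJ/cm². Links between proteins could contribute, but UV might simply attach a smaller share of the proteins that really are on RNA.

**2. Do the usual controls decide between these possibilities?**

They do not. With both crosslinkers, known binders need RNase for release, and histone H3 and actin are not enriched. UV therefore buys no extra specificity on those markers. Yet a partner held through another protein could also be freed by RNase, so formaldehyde capture cannot prove direct contact.

**3. How should the screen be run?**

Keep the higher yield and test contact separately. Fix with 0.1% formaldehyde for 10 minutes at room temperature, then quench for 5 minutes with 125 mM glycine. Recapture important hits using the UV dose above and an uncrosslinked control, treating negatives as unresolved because UV recovers so little. Screen with formaldehyde and confirm with UV.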